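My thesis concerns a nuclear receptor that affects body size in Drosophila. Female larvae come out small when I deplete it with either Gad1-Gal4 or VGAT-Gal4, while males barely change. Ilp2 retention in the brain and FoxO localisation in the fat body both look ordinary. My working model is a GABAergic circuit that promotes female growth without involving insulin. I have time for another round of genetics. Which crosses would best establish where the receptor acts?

Spend that round on the insulin-producing cells (IPCs). Your normal stains leave them in play, since they appear able to affect size independently of insulin-like peptides. The usual VGAT-Gal4 is active in them and Gad1-Gal4 is not. These drivers mark different larval populations, neither wholly GABA-positive, so your two sets of small females may have separate explanations.

1. Cross both drivers to a reporter and co-stain for GABA and Ilp2 around the time females fall behind.
2. Deplete the receptor using Ilp2-Gal4. Small females would implicate IPCs, although this driver also weakly marks some nerve cord neurons.
3. Repeat the VGAT-Gal4 depletion with and without Ilp2-LexA plus LexAop-Gal80, keeping matched controls and separate sexes. Restored size points to IPCs, intermediate size to several sites, and unchanged size to other cells.
4. Check reporter loss in IPCs, because protection can be incomplete in roughly a fifth of larvae.
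5. Should Ilp2-Gal4 and Gad1-Gal4 each give partial effects, see whether together they approach pan-neuronal depletion.

Your receptor may not act in IPCs. Even then, say "Gad1-Gal4-expressing cells" until a GABA-validated intersection identifies the responsible subset.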